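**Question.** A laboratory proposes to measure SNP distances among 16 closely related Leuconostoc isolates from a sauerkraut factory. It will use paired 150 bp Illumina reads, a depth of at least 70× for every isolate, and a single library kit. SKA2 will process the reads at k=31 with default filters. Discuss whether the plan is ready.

**Model answer.** The plan applies a preset cutoff, and these undercount whenever true cases lie beneath them. Requiring 50% inhibition, for example, misses HIV antibodies whose real activity plateaus lower.

SKA2 discards k-mers seen fewer than five times. This does harm when real k-mers are often that rare, as at 20×, where most SNPs can be lost and isolates look too similar unless the cutoff is reset using `ska cov`.

Here, even the shallowest isolate has 70× depth, giving k-mer coverage of up to 70 × 120/150, or 56×. After ordinary quality losses, true counts will still lie far above five, and the default is known to work well at 60×. The filter will remove errors as intended, so the laboratory should run the plan unchanged.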